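Taking mouse B cells briefly out of serum lets immunologists apply drugs that serum proteins would bind. The stimuli for antibody switching stay in, and switching to the IgG1 class looks normal. Yet fewer cells switch to IgE, because serum also provides steroid hormones that support it. A pared-down medium can sustain one activity while failing another.

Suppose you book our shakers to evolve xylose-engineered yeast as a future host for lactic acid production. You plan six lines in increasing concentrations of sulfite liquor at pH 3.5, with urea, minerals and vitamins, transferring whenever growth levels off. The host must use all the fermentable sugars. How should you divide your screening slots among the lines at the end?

That allocation assumes that an economical medium will support everything you want selected. Cells that lack a supporting ingredient may do the first part of a job and omit the rest. Improving tolerance, like normal IgG1, can reassure you falsely: yeast takes hexoses, then acetate, then xylose, and mineral-fed cultures can stop early. Passaging then probably rewards only survival and quick starts, leaving you to screen six lines that all waste xylose.

The B cells can be rescued with a known hormone. Here the evidence is limited and no single ingredient is identified, so we recommend broad enrichment. Give most lines, perhaps four, 10 g/L yeast extract. Restart passages at OD600 0.1 or less, because dense inocula survive without adapting, and confirm xylose consumption before transfer. Then reserve slots for isolates from every line in concentrated urea-mineral liquor. Some extract-evolved isolates use xylose there while others barely grow, so rank by residual xylose and final biomass before lag.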